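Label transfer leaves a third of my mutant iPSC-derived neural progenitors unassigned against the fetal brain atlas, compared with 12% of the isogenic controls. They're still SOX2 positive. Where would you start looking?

I'd start by seeing whether the unassigned cells form their own cluster or are scattered among assigned ones. Cluster your cells without the atlas, then overlay QC metrics, cell cycle, differentiation batch and the top two prediction scores. SOX2 alone won't settle identity, since pluripotent cells and progenitors throughout the neural tube express it.

These are the possibilities, in the order I'd consider them:

1. They are between labels or at a different developmental stage. Scores split between related progenitor types suggest this. Transfer broader labels, and if the cells look like early neuroepithelium, with high LIN28A and little FABP7 or SLC1A3, use an earlier reference.
2. They are stressed or lower quality. Look for low gene counts, high mitochondrial fractions, glycolysis and hypoxia genes such as BNIP3, or ER stress genes such as DDIT3. Downsample both genotypes to matching depth and remap without stress genes. Regress out cell cycle if that is what separates them.
3. They have a regional identity your atlas lacks. Check FOXG1 and EMX1 for dorsal forebrain, NKX2-1 for ventral forebrain, EN1 for midbrain and anterior hindbrain, and HOX genes for more caudal fates. A first-trimester whole-brain reference should rescue many of these.
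4. They are undifferentiated or off target. POU5F1 with NANOG indicates residual pluripotency, while SOX10 with FOXD3 suggests neural crest. Confirm by staining, then revisit starting density and neural induction.

Before attributing the gap to the mutation, calculate the unassigned fraction for each clone and differentiation. I'd want it to repeat in at least two clones and three differentiations. If one clone drives it, check copy number, particularly the 20q11.21 gain that routine karyotyping often misses.

If good-quality cells remain unassigned reproducibly, keep them, as they may be your phenotype. See whether the unassigned 12% of controls land in the same place, which would suggest that the mutation expands an existing state. Pseudobulk comparison with the nearest assigned progenitors, followed by a short time course, can then help distinguish delay from a different fate.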